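A reporter gene can stay methylated and silent in cancer cells that have only a little truncated DNMT1, the enzyme that maintains DNA methylation. Yet drugs against histone-modifying enzymes now switch it on strongly without removing methylation, and can pass for demethylating agents. The shortened enzyme probably also recruits other repressors poorly.

I also read about RNA switches in bacteria. Swapping bases across a transcription-ending hairpin ought to abolish only an alternative fold, since the hairpin still pairs. After a few swaps, though, the hairpin itself can leak, and nobody knows why.

In both, something reassuring stays intact while a second function slips.

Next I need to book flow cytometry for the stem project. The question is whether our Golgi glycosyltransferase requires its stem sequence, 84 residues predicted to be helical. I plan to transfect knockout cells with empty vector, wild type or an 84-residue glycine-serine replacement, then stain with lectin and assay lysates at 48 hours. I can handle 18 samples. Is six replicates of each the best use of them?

All six would repeat one alteration whose selectivity I've assumed. If it damages two things, replication just measures their combined cost more precisely.

My reassuring quantity is the residue count, like the retained methylation or pairing. What slips is spacing: roughly 125 Å of helix becomes a chain able to extend nearly 300 Å. I could get tight error bars around a deficit and wrongly report that the sequence is required. And whereas the hairpin can be tested alone, spacing has to be tested in the anchored enzyme.

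So 84 for 84 leaves length uncontrolled. A linker can overshoot as well as fall short, and about half the count can retain activity that the full count loses. With evidence from a single enzyme, I can't assume an optimum. I'll add linkers of 4 and 46 residues and run five conditions in triplicate, making 15 samples. I'll divide lysate activity by abundance, including cleaved forms likely to retain the catalytic domain, and base the verdict on the best linker.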